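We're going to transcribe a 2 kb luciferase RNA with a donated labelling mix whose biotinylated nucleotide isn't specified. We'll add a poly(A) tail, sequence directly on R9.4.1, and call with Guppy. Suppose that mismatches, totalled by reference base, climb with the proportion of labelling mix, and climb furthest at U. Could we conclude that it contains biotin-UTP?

That inference assumes that errors land on the thing that caused them, although your detector takes in about five residues at once. When readings overlap, a disturbance can surface in whichever nearby call is easiest to upset.

Here the easiest is U, the least reliable base even in unmodified RNA. Biotinylated C produces a dose-dependent rise mostly at U, probably by unsettling its neighbours, though that explanation is untested. You could therefore write "UTP" on a tube of labelled CTP. Subtracting an overall baseline won't rescue you, since the increase itself is at U.

Your curve would show dose response, but naming the base takes individual positions. Sequence several independent unlabelled preparations, and calculate mismatches / (matches + mismatches) at every site. Subtract each site's control rate, using the scatter between controls to set a noise threshold and minimum coverage. Then count reference bases among the hundred highest and hundred lowest sites. Your candidate is the base enriched at the top against both the bottom and the transcript's composition, provided that the enrichment survives other cutoffs and vanishes between controls.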